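Dear Mira,

A formulation scientist would naturally assume that the end of a simulated digestion shows the greatest loss of drug from the watery phase. With some oily formulations, however, the concentration crashes within minutes and then climbs back, possibly because early digestion products briefly overload the medium.

A microbiologist might likewise expect the brownest culture to hold the most pigment precursor. In fact, homogentisate can peak at the first tint and almost disappear as browning continues, probably because it oxidises. Both people wait for the process to finish, and both miss its extreme.

Now to your project.

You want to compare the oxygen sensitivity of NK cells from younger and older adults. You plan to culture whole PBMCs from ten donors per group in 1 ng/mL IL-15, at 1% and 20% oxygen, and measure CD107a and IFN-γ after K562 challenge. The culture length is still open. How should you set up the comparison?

You too are choosing one moment to represent a changing response, and waiting gives other processes time to obscure it. Your suppression corresponds to the drug's trough or the precursor's peak. The added complication is that your reference drifts: normoxic NK cells divide, and cytokine output falls with division. If one age group proliferates faster, a late harvest could make it look less sensitive to oxygen.

Challenge on day 3, when both responses are suppressed in whole PBMCs. By day 7, degranulation has levelled and IFN-γ is higher in hypoxia, probably through that drift. Day 3 isn't a proven optimum, so pilot both days in a few donors. Don't enrich the NK cells, because the difference against K562 largely disappears. Add division dye before seeding, challenge for five hours at the assigned oxygen level, and compare groups at equal division counts. Save day 7 for direct killing, which is still impaired then.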